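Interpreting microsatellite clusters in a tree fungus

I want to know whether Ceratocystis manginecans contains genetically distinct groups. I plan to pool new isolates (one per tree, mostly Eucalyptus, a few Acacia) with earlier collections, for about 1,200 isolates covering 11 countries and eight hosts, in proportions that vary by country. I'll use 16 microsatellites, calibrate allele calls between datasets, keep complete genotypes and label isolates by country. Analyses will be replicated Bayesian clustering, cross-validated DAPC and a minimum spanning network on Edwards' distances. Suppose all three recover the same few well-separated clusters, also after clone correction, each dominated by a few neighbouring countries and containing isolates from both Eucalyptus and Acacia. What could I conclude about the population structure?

Bayesian clustering seeks groups that approach Hardy–Weinberg or, in haploids, linkage equilibrium. Ceratocystis is haploid and can self and spread clonally, so repeated genotypes can masquerade as populations. Clone correction removes that repetition, while DAPC and a distance network make no equilibrium assumption. If all three still recover the same well-separated groups, the pattern is very unlikely to be a product of one model or of oversampled clones. Calibrating allele calls also guards against clusters that merely reflect the source dataset.

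You could therefore conclude that your collection of C. manginecans contains a few genetically distinct groups with a regional distribution. Host proportions vary by country, but each cluster contains both Eucalyptus and Acacia isolates, so the groups are not simply a division between those hosts. Subtler host preferences remain possible.

Report them as differentiated, geographically associated lineages, giving their membership, diversity and pairwise differentiation. The pattern is consistent with regional spread and limited mixing between groups, although clustering alone does not establish their origins or make them separate species.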